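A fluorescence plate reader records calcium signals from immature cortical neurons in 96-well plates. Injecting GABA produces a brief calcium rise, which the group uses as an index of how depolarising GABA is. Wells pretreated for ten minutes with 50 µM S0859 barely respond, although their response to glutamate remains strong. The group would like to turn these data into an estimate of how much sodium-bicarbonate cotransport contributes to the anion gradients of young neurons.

Start from what generates the light. GABA opens GABA-A channels, anions leave, the membrane depolarises, and voltage-gated channels admit calcium. The initiating current is approximately

I = g(V − E_GABA),

where g is receptor conductance, V is membrane voltage and E_GABA is the reversal potential.

Changing anion gradients mainly moves E_GABA. Inhibiting receptors lowers g. Either can drive the product towards zero, so fluorescence cannot tell them apart. This matters because 50 µM S0859 can itself extinguish GABA-A responses within minutes. It spares glutamatergic currents, so a healthy glutamate response offers no reassurance. The evidence is narrow, comes from mature cultures and does not prove that the block is independent of transport. It needs testing in these younger cells.

The equation shows how, since current plotted against voltage has slope g and crosses zero at E_GABA.

1. Record from cells of the same age in whole-cell mode, using defined chloride and strong pH buffering to steady the gradients. Add tetrodotoxin to remove network activity.
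2. Deliver 30 µM isoguvacine focally at several voltages before treatment, after ten minutes in 50 µM S0859, and after washing.
3. Fit each line. At equal driving force, the surviving fraction of current is g_drug/g_baseline, so the blocked fraction is 1 − g_drug/g_baseline. Compare this with rundown in vehicle.
4. If g falls, find a gabazine concentration giving a similar block and run it in the plate assay. A comparable loss of fluorescence means receptor inhibition could explain the result.
5. Knock down or delete the transporter, and measure pH recovery, g and the calcium response. A drug effect that survives knockout does not require that isoform, although others may contribute.

Only an independent manipulation that reduces the signal while preserving g supports a transporter contribution. The present plates show that S0859 suppresses the response, with the two explanations still unresolved.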